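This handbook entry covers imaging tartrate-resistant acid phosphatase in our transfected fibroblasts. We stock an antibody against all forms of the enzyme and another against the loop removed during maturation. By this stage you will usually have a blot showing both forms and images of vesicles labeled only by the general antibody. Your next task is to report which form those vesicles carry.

1. Find cells showing precursor but no cleaved enzyme on a reducing blot. Blot inhibitor-treated candidates too, because processing may persist.
2. Stain and image them alongside your samples with identical settings, because loop-negative vesicles can occur without detectable cleavage, possibly through a buried loop.
3. If the control shows such vesicles, or is unavailable, record "cleaved enzyme, masked precursor, or both," because subtraction cannot distinguish them.
4. Blot isolated vesicles before finalizing an assignment, because staining gives only indirect evidence of either masking or cleavage.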